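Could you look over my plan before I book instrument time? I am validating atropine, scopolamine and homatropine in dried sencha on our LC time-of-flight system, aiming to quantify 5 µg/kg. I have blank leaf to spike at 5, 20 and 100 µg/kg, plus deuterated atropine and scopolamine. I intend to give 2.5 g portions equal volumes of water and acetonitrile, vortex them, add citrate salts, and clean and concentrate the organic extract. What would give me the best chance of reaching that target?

Leave out the water. At the buffer's pH, your analytes are nearly all cations, and an aqueous phase probably holds them back. Expect noticeably smaller peaks from wetted sencha, which could cost you your lowest level.

Give each spiked portion its deuterated standards and 20 mL of pure acetonitrile. Vortex for one minute and shake for half an hour. Add about 1.6 g of your citrate salt mixture, vortex another minute, and spin for five minutes at 3,600 × g. Treat 6 mL with 150 mg of primary secondary amine plus 900 mg of magnesium sulfate, and spin again. Evaporate 5 mL at 40 °C under nitrogen, dissolve in 250 µL of methanol, and filter.

Because the supporting data are sparse, spend your first session running this beside your wet version, both with 20 mL of acetonitrile. Judge by uncorrected areas from spikes added before and after extraction, as deuterated standards will mask losses. Hydrate only if that favors it. Before testing real samples, confirm on naturally contaminated leaf against acidified aqueous methanol.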